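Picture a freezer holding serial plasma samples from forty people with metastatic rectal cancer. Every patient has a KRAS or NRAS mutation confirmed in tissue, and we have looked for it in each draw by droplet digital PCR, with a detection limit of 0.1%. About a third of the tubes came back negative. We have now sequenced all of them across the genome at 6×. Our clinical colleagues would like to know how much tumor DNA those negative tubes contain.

You may want to double 0.1% and answer, "Less than 0.2%." But the PCR examined one locus, and plasma that is negative there can show substantial tumor signal elsewhere. When you run ichorCNA, leave room on your axis for tens of percent.

The software has its own difficulty. It sometimes levels off near 5%, even at our depth, with low-purity starting values and a normal panel. In many datasets it drops below 3% or to zero, even with tumor DNA present. We do not know why labs differ.

So your most important job is to measure your own floor. Run healthy plasma that you kept out of the reference panel, and run patient plasma independently known to have low burden, because healthy donors alone can flatter you. Then split the PCR-positive samples into quartiles of allele fraction and correlate the assays within each. If estimates flatten while allele fractions keep falling, call that stretch unquantifiable.

Now suppose your floor is 4% and a negative tube reads 16%. Take it seriously. The chance of sampling no mutant molecules is about exp(−300 × nanograms × expected allele fraction). With 5 ng and an expected fraction of 0.08, that is exp(−120), so scarce input is no explanation. Compare the gains and losses with the tissue and neighboring draws, and look at the clinical course. Clonal change or assay failure is possible, though neither is established, and a second copy number program using the same reads is not independent proof.

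To get beneath the floor, use fragment lengths. In 5 Mb bins, calculate GC-corrected ratios of 100–150 bp to 151–220 bp fragments. Give a random forest their first two principal components, chromosome-arm aneuploidy summaries and weights from a normal mixture fitted to the lengths. Train it on PCR allele fraction, and double its output for diploid heterozygous mutations. Validate by leaving out whole patients, checking the low range separately. Do not assume any of this carries over to early cancer, residual disease or tumors with few copy number changes.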